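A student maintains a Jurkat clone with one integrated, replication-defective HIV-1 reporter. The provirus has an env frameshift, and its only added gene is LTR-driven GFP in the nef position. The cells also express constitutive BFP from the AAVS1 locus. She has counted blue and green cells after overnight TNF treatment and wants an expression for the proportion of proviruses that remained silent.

A hasty count can overstate latency when a promoter cassette between the tat/rev exons depletes Tat and Rev. Such cassettes belong downstream, even at Nef's expense, although reports vary and tat/rev RNA should be checked against the parent.

Here BFP lies outside the provirus, so that cause is absent. Higher inocula also reduce latency, requiring matched infection between constructs, but this clone's copy number is fixed.

Thus N blue cells represent N proviruses. If each is active with probability p, we expect G = Np green cells. The ordinary silent fraction, 1 − G/N, stands.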